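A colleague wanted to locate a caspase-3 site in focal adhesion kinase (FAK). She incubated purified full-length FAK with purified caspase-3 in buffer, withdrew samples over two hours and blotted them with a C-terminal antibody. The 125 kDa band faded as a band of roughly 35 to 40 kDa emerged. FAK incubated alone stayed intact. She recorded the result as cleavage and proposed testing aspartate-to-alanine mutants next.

Her reading is sound. Such a pattern can mislead in living cells, where DNA damage may induce FRNK, a separately transcribed protein matching FAK's C terminus, while FAK is lost by another route. There, one first checks whether the small band appears without the parent. Her tube, however, held only two purified proteins and buffer. Nothing in it could transcribe or translate, so the emerging band must come from FAK. She should make the mutants, digest them beside wild-type protein, and see which substitution prevents the product from forming.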